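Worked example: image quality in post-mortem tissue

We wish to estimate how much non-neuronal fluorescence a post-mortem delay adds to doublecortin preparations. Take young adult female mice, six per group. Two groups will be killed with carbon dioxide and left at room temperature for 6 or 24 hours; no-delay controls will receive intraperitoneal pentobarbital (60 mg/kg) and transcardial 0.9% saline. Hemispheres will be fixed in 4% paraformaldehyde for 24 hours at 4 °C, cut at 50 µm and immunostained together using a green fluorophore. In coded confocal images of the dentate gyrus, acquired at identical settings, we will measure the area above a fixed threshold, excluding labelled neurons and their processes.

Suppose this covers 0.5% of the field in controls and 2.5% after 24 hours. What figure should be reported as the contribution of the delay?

Consider a red cell in a dentate capillary. In a control mouse, saline flushes it out within minutes. In a mouse killed with carbon dioxide, it stays in a vessel dilated by hypercapnia, sits through the delay and is then fixed in place. Aldehyde-fixed red cells fluoresce broadly, including in the green channel, and because they are not neurons, the measurement includes them. They would have been present even if the brain had been removed immediately.

The observed difference is 2 percentage points. Vessels occupy roughly 1 to 3% of brain volume, and can cover more of a projected image, so retained blood could account for much or even all of it. Delay may add real background as membranes fail, contents leak and oxidation products form, but identical settings and coded images cannot separate these sources.

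A doublecortin molecule, meanwhile, experiences a few minutes of acidosis and hypoxia during carbon dioxide exposure. To affect this measurement, it would have to lose or redistribute enough staining to change which structures are excluded as neurons. That is unlikely within minutes, so the killing method's direct effect on doublecortin is a minor concern beside the blood.

No figure can therefore be assigned to the full delay from these data. The 2 percentage points, or fivefold rise, should be reported as the combined effect of delay and collection without perfusion, and probably overstate the delay's contribution. The 24-hour value minus the 6-hour value does fairly estimate the effect of those last 18 hours, since both groups retain blood. The full figure requires a group killed with carbon dioxide and immersion-fixed immediately without perfusion, whose value should be subtracted from 2.5%.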